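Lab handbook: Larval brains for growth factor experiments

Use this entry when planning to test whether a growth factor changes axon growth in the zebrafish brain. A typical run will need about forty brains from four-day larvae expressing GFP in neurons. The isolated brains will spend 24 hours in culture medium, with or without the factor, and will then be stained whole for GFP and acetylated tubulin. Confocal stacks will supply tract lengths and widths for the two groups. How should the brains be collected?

Dissect them by hand from freshly euthanized, unfixed larvae. When a large batch is going straight into antibody staining, dissection is a tedious step that may be avoidable, because larvae fixed in trichloroacetic acid and briefly digested with collagenase can shed their brains on swirling. These brains, however, must grow for a day after removal. Fixation would kill them, so the usual dissection applies.

1. Prepare sterile dissection saline, culture medium and labeled wells before touching the larvae. Each brain can then enter medium as soon as it is free.
2. Divide the work into sessions you can finish comfortably, with both treatments in every session. This keeps fatigue and time of day from being confused with an effect of the factor.
3. Euthanize a few larvae at a time by the lab's approved procedure and move them into saline. Small groups keep the tissue from deteriorating while it waits.
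4. Steady each larva under the stereomicroscope, remove the eyes, peel back the skin and lift the brain away with fine forceps or needles. Handle the surrounding tissue, since pinching the brain damages the tracts you will measure.
5. Cut the spinal cord at a consistent level and discard torn brains before assigning treatments. Both groups will then start with comparable injuries.
6. Transfer the brains in a wide-bore pipette and assign them randomly to factor or vehicle. Keep them submerged, because the liquid surface can tear them.
7. Culture for 24 hours, then fix in paraformaldehyde as usual. Fixing at this point preserves whatever growth occurred in the dish.
8. Stain both groups with the same antibody mixtures and image them under coded names, so that neither processing nor expectation favors one group.

Book enough time at the stereomicroscope to dissect all forty brains fresh.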